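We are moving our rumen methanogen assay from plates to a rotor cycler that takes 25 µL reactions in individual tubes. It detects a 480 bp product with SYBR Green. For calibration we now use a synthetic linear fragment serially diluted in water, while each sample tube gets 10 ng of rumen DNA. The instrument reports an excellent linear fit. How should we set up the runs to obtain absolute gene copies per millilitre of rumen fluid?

Supplement the mix for every tube with 0.05 ng/µL of DNA lacking primer sites, such as pUC19. That is 1.25 ng per reaction. Long targets can amplify poorly when total DNA is scarce, even from linear templates, so your calibrators may lag and exaggerate the rumen counts despite an excellent fit.

Because mixes differ, compare runs with and without this carrier. For each tube, estimate the baseline from raw readings, then fit log10 fluorescence against four to six exponential cycles. Calculate percent efficiency as 100 × (10^slope − 1), and confirm that calibrators and samples agree.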